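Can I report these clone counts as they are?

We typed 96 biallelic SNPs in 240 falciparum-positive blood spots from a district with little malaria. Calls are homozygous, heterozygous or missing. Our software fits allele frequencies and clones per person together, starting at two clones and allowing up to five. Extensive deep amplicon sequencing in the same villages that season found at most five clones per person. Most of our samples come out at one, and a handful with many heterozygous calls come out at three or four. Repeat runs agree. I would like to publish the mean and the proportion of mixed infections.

A biallelic SNP call shows only whether one allele or both were detected, so clone number has to be inferred from how often both appear. For m unrelated clones, the expected heterozygous fraction is the average of 1 − p^m − (1 − p)^m over called loci, where p is the allele frequency.

That inference can go wrong in THE REAL McCOIL's categorical method when transmission is low and the upper bound, maxCOI, is far above anything found locally. Single-clone samples with no heterozygous calls can then receive very high estimates, particularly if they have many missing or minor-allele calls.

Your bound is five, which is also the highest count supported by independent genotyping in those villages that season. There is no unrealistic range for estimates to wander into. Your starting value lies inside the bound, nothing is piling up against it, and the higher counts belong to heterozygous samples, as they should.

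Go ahead and report the mean and the proportion with more than one clone, with their uncertainty. State your settings and cite the amplicon data in your methods.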